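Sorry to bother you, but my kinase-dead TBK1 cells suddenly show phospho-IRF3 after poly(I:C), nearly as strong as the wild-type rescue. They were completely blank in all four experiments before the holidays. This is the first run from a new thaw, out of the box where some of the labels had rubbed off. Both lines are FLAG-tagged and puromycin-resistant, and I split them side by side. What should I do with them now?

Most likely you thawed wild-type cells or a mixture, given four blank experiments and a new vial from a box with unreadable labels. Set this run aside and genotype both cultures before using them again. FLAG blots and puromycin can't distinguish them.

Pellet some of each today, extract genomic DNA, and PCR across the mutation, usually K38 or D135, for Sanger sequencing. Use one primer in the tag or vector and one in TBK1 so that you amplify only the transgene. Include the original plasmids as controls, and you should know in a couple of days.

A clean wild-type read means a wrong vial or swapped flasks, so discard that culture. A double peak means a mixture, perhaps from splitting side by side, and I'd replace it rather than try to clean it up. If the supposed wild type reads as mutant, check your flask and sample labeling too.

Meanwhile, thaw a clearly labeled kinase-dead vial, ideally from the freeze that gave the blank results, and sequence that as well. Repeat the poly(I:C) stimulation with both thaws, wild type and the unreconstituted knockout, each with an untreated control. Blot phospho-IRF3 Ser396, total IRF3 and FLAG. Any lysate left from before the holidays makes a useful extra lane.

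If the suspect cells read as pure mutant and the signal doesn't repeat, it was probably a tube or loading swap. If it does repeat, check for endogenous TBK1, which runs close to the tagged protein, by genotyping the knockout locus, since contaminating parental cells would escape the transgene PCR. Only then would I consider IKKε compensation, and test for mycoplasma alongside.

If no trustworthy vial remains, transduce the knockout again with sequenced plasmid, which takes about two weeks. Bank the verified cells with cryogenic labels in separate boxes, and handle one line at a time with its own medium bottle. Your four earlier experiments aren't undermined by this run.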